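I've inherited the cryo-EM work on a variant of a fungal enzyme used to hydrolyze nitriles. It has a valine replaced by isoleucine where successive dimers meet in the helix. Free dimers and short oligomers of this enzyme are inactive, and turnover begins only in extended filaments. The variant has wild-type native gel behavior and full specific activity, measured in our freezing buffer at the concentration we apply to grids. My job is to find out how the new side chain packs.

A change at the contact makes me pause over whether I'll have filaments to work with. When an enzyme's free dimers are active, an interface variant can pass its gel and activity checks and still turn up on grids unassembled. For that kind of protein, especially with a lowered melting temperature, I would start by picking individual dimers.

This enzyme has to polymerize to work, though. A sample made mostly of dimers would have lost most of its activity, and mine has lost none. The assay also used the buffer and concentration I'll be freezing, so I am not assuming that the polymer survives an extra dilution. Here the activity really is evidence of filaments.

I'll go ahead with the standard helical route. After the routine look at ice and particles, I'll trace filaments, cut overlapping segments and clean them by 2D classification. The wild-type twist and rise will be my starting values, and I'll refine both in case the bulkier side chain shifts the packing. Local refinement around the contact should give me the best view of the isoleucine.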